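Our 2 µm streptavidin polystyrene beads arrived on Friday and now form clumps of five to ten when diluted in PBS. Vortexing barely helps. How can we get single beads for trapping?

Brief sonication and a blocker usually fix this, since the salt in PBS screens the charge that keeps beads apart.

Dilute 10 µl of stock into 500 µl of 10 mM Tris, pH 7.5 to 8, with 0.05% Tween 20. Spin at about 3,000 g for three minutes and resuspend in the same buffer with 1 mg/ml biotin-free BSA. Sonicate in a cool water bath for three 30 second bursts, avoiding a probe, which can damage the streptavidin. Rotate for twenty minutes, then dilute into PBS containing BSA and Tween just before use.

Check a drop under the microscope before and after that last dilution. If clumps return in PBS, use fewer beads and keep the bead channel at lower salt. If you add biotinylated DNA beforehand, use less, because molecules labelled at both ends bridge beads. For a few stubborn clumps, let the tube stand for an hour and take from the top.

If they stay clumped even in low salt after sonication, they may have frozen in transit. Send the supplier a photograph and ask for a replacement, and store the stock at 4 °C, away from the back wall of the fridge.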